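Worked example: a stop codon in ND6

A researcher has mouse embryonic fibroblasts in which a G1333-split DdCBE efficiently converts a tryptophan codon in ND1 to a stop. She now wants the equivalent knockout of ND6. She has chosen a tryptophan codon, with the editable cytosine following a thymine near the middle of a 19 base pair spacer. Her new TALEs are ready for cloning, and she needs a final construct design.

The natural choice is to copy the ND1 layout, but orientation influences which strand is edited. ND6 has its coding sequence on the heavy strand, so this cytosine lies on the light strand. Attach G1333-C to the TALE recognizing the opposite, heavy strand, and G1333-N to the light-strand TALE. Evidence for light-strand targets is sparse, so test the reciprocal alongside.

If off-target editing is raised, lower expression with a 3′ hammerhead ribozyme, T2A linkage or both. This can restore roughly background levels, although on-target editing must be rechecked.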